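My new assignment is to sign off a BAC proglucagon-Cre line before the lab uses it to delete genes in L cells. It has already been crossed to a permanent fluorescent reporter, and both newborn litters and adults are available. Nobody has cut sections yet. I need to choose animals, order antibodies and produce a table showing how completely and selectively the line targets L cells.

Most people would begin by counting reporter overlap with chromogranin A in the epithelium, perhaps trying HuC/D and CD45 on stray cells. That would give me a flattering table. This driver also recombines in hormone-negative villus-core mesenchyme, which none of those stains identifies. Newborns would mislead me too, because the labelled cells emerge over the first few weeks.

So I will take adults at our phenotyping age and order GLP-1, vimentin and α-smooth muscle actin antibodies. I need both mesenchymal markers to cover the population. Roughly a tenth of upper intestinal L cells express vimentin, so position, shape and hormone staining must agree in confocal stacks.

Lamina propria gets its own column. I will search many villi, including proximal duodenum, for clustered spindle cells and strands. For each animal and region, I will report labelled GLP-1 cells over all GLP-1 cells, labelled GLP-1 cells over all labelled cells in both compartments, and the fraction of villi with labelled cores.

Stromal deletion can apparently cause a phenotype, though evidence is thin. Labelled cores therefore mean checking target expression and recombination in separated fractions, retracing in knockouts, and confirming with an epithelium-restricted driver if both compartments express the gene.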